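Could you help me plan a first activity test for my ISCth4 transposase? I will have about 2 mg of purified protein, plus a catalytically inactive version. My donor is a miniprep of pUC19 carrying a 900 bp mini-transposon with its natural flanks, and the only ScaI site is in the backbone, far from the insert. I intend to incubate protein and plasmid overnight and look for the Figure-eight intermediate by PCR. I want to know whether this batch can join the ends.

Digest that miniprep with ScaI first, confirm complete cutting on a gel, and clean up the DNA. Miniprep plasmid is mostly supercoiled, and on supercoiled donor even active ISCth4 transposase gives no detectable junction. On linear donor it does. You could otherwise throw away perfectly good protein.

Combine 500 ng of cut donor with 500 nM transposase in 100 μl containing 5 mM magnesium acetate, and hold it at 37°C for 18 hours. These conditions work, though they may not be the best. Alongside, run your inactive protein on the same DNA, and your active protein on a linear donor with just one end.

Stop the reactions and take 5 μl into a 35-cycle PCR, with primers pointing outward through the ends. Add the two primer-to-end distances and allow for a short spacer to predict the product. Other bands appear without any joining, so clone only the right size. Sequence about 24 colonies, since most may be something else.

Call the batch active when you find joined ends with spacers matching your flanks, and no such junctions in the controls.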